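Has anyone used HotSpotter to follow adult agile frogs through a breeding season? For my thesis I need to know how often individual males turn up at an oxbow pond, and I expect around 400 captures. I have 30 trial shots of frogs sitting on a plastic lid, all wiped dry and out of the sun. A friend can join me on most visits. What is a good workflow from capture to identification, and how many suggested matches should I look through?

The biggest improvement is to photograph each frog underwater while your friend holds its legs in a standard position. Even out of the sun, a dry frog's muscles and skin bumps throw shadows that mask pigment and produce spurious matches. Water removes most of that shading and the shine. The hold reveals markings hidden by sitting and prevents the pose changes of swimming.

1. Rinse the frog in its own washing bath.
2. Pour enough clean, amphibian-safe water to cover it into a patternless box. Change this when you see debris or bubbles.
3. Have your friend take its ankles and lower it in briefly, back upwards. The legs should be brought gently backwards, neither twisted nor completely straight, with no fingers over the lower-leg markings.
4. Shade the box with an umbrella and switch off the flash. When the ripples stop, frame the whole animal with the camera square to its back.
5. Pick the best shot. Frogs can lighten or darken within weeks, so keep several exposure curves and use whichever reveals the pattern best.
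6. Orient all pictures alike and select the entire body and legs. Accept fingertips in the selection if excluding them would lose pattern.

To choose your shortlist length, query verified recaptures against about 400 images, with exactly one true match per query. Divide the number of true matches ranked worse than k by the number of pairs queried. That is your false rejection rate, which you should calculate for k = 1, 10 and 20. Examine failures for features matched on shadows or background, and give observers some unmatched queries to catch false acceptances.

When you are alone, or a frog is fragile, let it float freely and inspect at least ten candidates. Expect that to find roughly nine matches in ten or better. The evidence covers just one population indoors within breeding seasons, so do run the check at your pond.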